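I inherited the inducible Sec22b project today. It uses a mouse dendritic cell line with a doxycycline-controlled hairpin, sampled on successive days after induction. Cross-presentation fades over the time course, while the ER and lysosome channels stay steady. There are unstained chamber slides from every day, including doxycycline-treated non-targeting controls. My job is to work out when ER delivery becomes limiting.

Timing cannot tell me that if storage endosomes are disappearing too. Sec22b shRNA can strip out nearly that whole compartment without affecting our existing channels. Losing its peptidase, IRAP, would itself hurry phagosome maturation and cut presentation.

I'll stain every time point for IRAP, syntaxin 6 and Sec22b, hold unsaturated confocal settings constant, and plot both markers against each cell's remaining Sec22b. If they track it downward, I can't blame ER delivery alone. If neither drops, I'll worry much less. The precedent is only one hairpin in marrow-derived cells, without proof of causation, so I also need a resistant Sec22b rescue.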